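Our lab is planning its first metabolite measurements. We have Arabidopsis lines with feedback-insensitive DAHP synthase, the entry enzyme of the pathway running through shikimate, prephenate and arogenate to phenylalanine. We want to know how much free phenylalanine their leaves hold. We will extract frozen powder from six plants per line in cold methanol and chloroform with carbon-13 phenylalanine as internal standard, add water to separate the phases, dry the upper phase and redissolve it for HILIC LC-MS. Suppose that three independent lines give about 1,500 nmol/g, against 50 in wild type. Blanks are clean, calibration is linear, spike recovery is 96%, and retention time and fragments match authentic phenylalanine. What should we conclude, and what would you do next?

Your checks make a good case that the vials contain that much phenylalanine. Clean blanks argue against contamination, retention time and fragments against mistaken identity, and the labelled standard corrects for losses and ion suppression. Three independent lines make an insertion accident unlikely. What remains is whether all of that phenylalanine was phenylalanine in the leaf.

Opening the pathway's entry could build up intermediates as well as product. I know from plant biochemistry that arogenate dehydratase is itself inhibited by phenylalanine, so arogenate could accumulate behind it. I also know that arogenate is acid-labile and readily loses carbon dioxide and water to become phenylalanine without any enzyme. Prephenate decomposes similarly, but gives phenylpyruvate, so it is not the direct concern.

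Would your method allow that conversion? Cold solvent suppresses enzymes, but the extract is unbuffered, contains the leaf's vacuolar acids, and is then concentrated to dryness. An acidic redissolving solvent would add another opportunity. Conversion in the ion source should appear at arogenate's retention time, but anything converted before injection would be authentic phenylalanine and pass every check you list. Spike recovery only shows that added phenylalanine survives. Nor does wild type cancel the error, because the engineered lines may hold far more arogenate.

The thirtyfold rise could be largely real, and I cannot tell the converted fraction from these data. For now, I would conclude with confidence that the lines accumulate phenylalanine, a precursor that readily yields it, or both. I would not yet report 1,500 nmol/g as free leaf phenylalanine.

Next, re-extract frozen powder from the lines and wild type, keeping it cold and mildly alkaline, skipping the drying, and running it promptly with a neutral or basic mobile phase. Split each extract and deliberately acidify and warm one half, with labelled standard in both, while following the arogenate peak. If the protected half still gives about 1,500 and acid adds little, your number stands. If it gives less, and acid restores phenylalanine as arogenate disappears, report the protected value as your best estimate of the free pool.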